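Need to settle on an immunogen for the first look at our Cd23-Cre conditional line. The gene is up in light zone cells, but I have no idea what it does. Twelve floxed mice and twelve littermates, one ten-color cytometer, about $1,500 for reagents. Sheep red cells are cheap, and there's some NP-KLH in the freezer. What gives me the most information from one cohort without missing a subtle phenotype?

Use the NP-KLH. It lets you measure affinity maturation, which a light zone gene could alter without changing germinal center size. Sheep red cells are better only for a quick size comparison.

Give 100 µg in alum intraperitoneally, and take six sex-matched mice per genotype on days 10 and 21. Bleed beforehand, on day 14 and at harvest.

Stain for viability, B220, Fas, CD38, NP, IgG1, CXCR4, CD86, CD138 and IgD. Measure serum IgG1 on sparsely and densely conjugated NP-BSA, since the binding ratio tracks affinity. Freeze some spleen for sections, plus cells for later sorting, deletion checks and VH186.2 W33L sequencing, assuming a C57BL/6 background.

Six per group can miss modest effects, so follow any hint with 50:50 marrow chimeras against Cre-only marrow, where competition exposes small fitness defects. With dense conjugates, NP dominates so strongly that both designs can miss altered competition between specificities. To test that later, compare NP to OVA binder ratios after lightly haptenated NP-OVA.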